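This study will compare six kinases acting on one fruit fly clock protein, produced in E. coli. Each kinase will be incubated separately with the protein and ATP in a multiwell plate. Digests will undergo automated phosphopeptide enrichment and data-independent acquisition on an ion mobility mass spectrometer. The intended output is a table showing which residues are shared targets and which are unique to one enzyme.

Each plate will include at least three substrate-plus-ATP wells without kinase and three wells per kinase, using one substrate batch and identical digestion, enrichment and acquisition. Recombinant protein can produce phosphosites unaided, and because detection is erratic, these could pass for either shared or unique targets. Blanks will separate injections. We will extract peak areas from every well, normalise to a spiked phosphoprotein and assign a site only when its increase over controls is reproducible and exceeds replicate scatter. Reports of such background are inconsistent, so we will check its extent here.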